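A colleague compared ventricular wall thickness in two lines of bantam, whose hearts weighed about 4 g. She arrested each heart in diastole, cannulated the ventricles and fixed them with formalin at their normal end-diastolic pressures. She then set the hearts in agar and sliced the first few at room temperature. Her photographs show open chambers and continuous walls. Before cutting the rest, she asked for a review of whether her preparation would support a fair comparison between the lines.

The preparation is suitable, and she should carry on.

Physiological filling becomes a hazard when a small bird heart is loaded with cryo-embedding medium and frozen whole. The right ventricular wall can then split, probably because the watery medium expands just as the freezing muscle loses its ability to stretch. Her hearts were fixed under pressure and cut at room temperature. Nothing freezes, so she has no reason to reduce the fill. Doing so would only sacrifice the controlled distension that makes her specimens comparable.

The remaining work follows the usual course.

1. Confirm from the records that both lines had the same arrest procedure, filling pressures and fixation time. A leaking cannula can leave a chamber underfilled and its wall misleadingly thick.
2. Orient each block so that the blade crosses the long axis of the heart at a right angle, since slanting cuts exaggerate thickness.
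3. Cut transverse slices at a constant interval and photograph each with a scale in the plane of the cut.
4. Moving toward the apex, choose the last two consecutive slices that still contain the muscular right atrioventricular valve. This places the measurements at a matching level in every bird.
5. Take ten readings spread along each free wall in each slice and average them, keeping left and right separate. Leave out damaged specimens.
6. Measure the total area A of the section and divide thickness by the equivalent diameter, 2 × √(A/π), to allow for differences in heart size.
7. Compare the lines using one value per ventricle for each bird.

Her report should state the pressures and fixation conditions. Fixation can alter tissue dimensions, so the values need not match those in a living bantam, but they are appropriate for the comparison she intends.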